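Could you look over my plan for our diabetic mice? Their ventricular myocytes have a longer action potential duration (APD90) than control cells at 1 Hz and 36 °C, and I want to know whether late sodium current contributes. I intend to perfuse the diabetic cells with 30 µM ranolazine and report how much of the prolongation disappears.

That design could hide a real contribution. Although ranolazine inhibits late sodium current, at 30 µM it lengthens mouse APD90, presumably through targets other than IKr, which mice barely use. Switch to 10 µM eleclazine, which is more selective, and treat the nondiabetic cells too. They should also shorten, because normal late current appears to delay repolarization. Compare percentage changes from baseline between groups before attributing anything to diabetes. These expectations come from sparse data outside your model, so begin with a small run that includes time-matched vehicle.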